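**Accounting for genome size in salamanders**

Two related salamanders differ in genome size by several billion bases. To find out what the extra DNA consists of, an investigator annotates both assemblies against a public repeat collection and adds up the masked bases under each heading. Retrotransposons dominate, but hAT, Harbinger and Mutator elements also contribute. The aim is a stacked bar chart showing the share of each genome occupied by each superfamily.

Annotation software inherits its classifications from the reference collection. One wrongly classified consensus therefore moves every base it masks into the wrong bar segment, and can create a segment that should not exist. Tighter cutoffs do not help, since a sequence can match a misclassified entry perfectly.

The remedy is to authenticate families before summing their bases. Retrieve each consensus, translate it in all reading frames, and align candidate proteins with curated catalytic domains from its supposed superfamily and related ones. The entries under examination must not serve as references. Membership requires agreement at the DDE residues and the conserved regions around them, with a maximum-likelihood tree for ambiguous sequences that still align. Families lacking a transposase may be admitted if they share termini and target site duplications with an authenticated family.

Plot the remainder as unconfirmed. For Mutator in a vertebrate, this may be the whole segment, in which case the legend should read "none confirmed" and give the raw amount. Decayed members may still exist. How often other superfamilies are mislabelled cannot be inferred from Mutator, and their own alignments must decide.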